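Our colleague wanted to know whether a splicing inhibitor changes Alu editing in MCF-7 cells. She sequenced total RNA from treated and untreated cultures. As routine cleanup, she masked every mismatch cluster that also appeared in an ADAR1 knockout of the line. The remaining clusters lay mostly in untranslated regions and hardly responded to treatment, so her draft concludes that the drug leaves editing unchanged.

The mask may have removed the very clusters most likely to respond. ADAR2 continues editing introns across many transcripts after ADAR1 is gone, sometimes leaving almost half the usual cluster signal. She should rebuild her set against an ADAR1/ADAR2 double knockout, retaining well-covered clusters whose G/(A+G) drops by 85% or more, and then retest the drug separately in introns and untranslated regions. The single knockout reveals only which clusters need ADAR1. Not every laboratory sees a large residual, so she should check how many masked clusters disappear once both enzymes are absent.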